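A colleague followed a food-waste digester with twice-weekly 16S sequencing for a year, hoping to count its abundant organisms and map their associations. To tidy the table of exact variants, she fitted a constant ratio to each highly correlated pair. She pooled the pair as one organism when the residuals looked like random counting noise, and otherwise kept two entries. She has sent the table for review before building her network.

The pooling needs to be redone from the sequences. Digester organisms often depend on each other's products and may track so closely that their residuals have no memory. Pooling them erases the very associations she wants. Her splits are also unsafe, because a changing mixture of strains can shift the ratio between real gene copies.

She should retain pairs correlated in both counts and proportions as candidates, assign taxonomy to each member, and align both to whole genomes from both groups and their near relatives. Copies within a genome usually differ by about 1% or less. Members that match different taxa well, and each other's genomes far worse than that, remain two organisms that may interact or simply share a habitat. Tight partners with exact, full-length matches at different loci of one genome can be pooled even if they drift.

Many digester lineages lack good genomes. Taxonomy will still separate distant pairs, but merges will be provisional. Where close variants have no genome in common, she should build the network with and without pooling.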